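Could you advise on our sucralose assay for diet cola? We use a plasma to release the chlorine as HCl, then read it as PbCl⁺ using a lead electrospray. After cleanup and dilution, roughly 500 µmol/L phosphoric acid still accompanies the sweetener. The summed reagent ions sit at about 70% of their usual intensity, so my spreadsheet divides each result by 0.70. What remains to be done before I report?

Phosphoric acid converts lead reagent ions to PbH₂PO₄⁺, an ion your sum omits but which probably still reacts with HCl. Lead is chloride-selective, in line with its formation constants in water. Expect to lose only about a tenth of the chlorine signal, a third of what your spreadsheet assumes, leaving your values roughly 30% high.

Replace 0.70 with a measured factor: the response of sucralose in matching phosphoric acid divided by its response in clean solvent. Evidence for this tolerance comes from model compounds, so check recovery from spiked cola before reporting.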